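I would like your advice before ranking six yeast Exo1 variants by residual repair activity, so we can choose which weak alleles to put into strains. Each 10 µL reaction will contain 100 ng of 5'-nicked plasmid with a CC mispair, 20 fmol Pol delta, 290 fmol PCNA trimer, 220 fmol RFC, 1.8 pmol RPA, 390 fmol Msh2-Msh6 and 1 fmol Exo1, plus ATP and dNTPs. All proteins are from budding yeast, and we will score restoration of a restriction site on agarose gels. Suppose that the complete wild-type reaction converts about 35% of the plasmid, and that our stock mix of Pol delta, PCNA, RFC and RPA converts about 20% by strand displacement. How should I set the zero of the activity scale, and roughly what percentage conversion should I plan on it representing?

What should zero mean? I want the conversion that a completely inactive Exo1 would leave, with everything else present. The obvious figure is the stock mix's 20%, which would give a window of 35 − 20 = 15 percentage points.

Is the stock mix really that reaction? No, because it lacks Msh2-Msh6 as well as Exo1. Its 20% transfers only if Msh2-Msh6 has no effect on strand displacement.

Can I assume that? Msh2-Msh6 binds PCNA, and at 390 fmol it exceeds the 290 fmol of PCNA trimer and outnumbers Pol delta by 390/20, nearly twentyfold. It also loads onto mispaired DNA as sliding clamps. It could therefore compete for PCNA or obstruct a polymerase that must displace a strand to reach the mispair. With active Exo1, the same protein promotes excision and provides an easily filled gap, so the 35% need not contain the 20% at all.

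Does the CC mispair remove that worry? It is recognised relatively weakly, but PCNA binding does not require mispair recognition. Could Msh2-Msh6 stimulate displacement instead? I cannot exclude it, although these proportions make inhibition seem likelier to me.

Would a wrong zero matter for a ranking? Subtracting a constant preserves the order, but it changes which alleles I call dead. If the true floor were 5%, a variant converting 17% would retain (17 − 5)/(35 − 5) = 40% activity, yet would fall below a 20% zero. I would discard just the sort of weak allele you want.

Would catalytically dead Exo1 be a better blank? It might occupy the nick and have effects of its own, so omission is cleaner.

What would I do, then? I would set zero with the complete reaction, including Msh2-Msh6, with storage buffer replacing Exo1, and run it in replicate alongside wild type in every experiment. I would plan on roughly 5% conversion. I am very sure of the control, only moderately sure that it will fall well below 20%, and regard 5% as a rough guess to be replaced by your first measurement.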